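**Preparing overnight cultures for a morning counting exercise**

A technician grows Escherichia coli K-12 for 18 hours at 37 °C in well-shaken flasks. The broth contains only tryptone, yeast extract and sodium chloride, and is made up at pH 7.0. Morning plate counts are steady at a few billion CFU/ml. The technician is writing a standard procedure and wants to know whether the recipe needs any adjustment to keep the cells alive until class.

This broth has no added sugar, so aerated E. coli lives mainly on amino acids, releases ammonia and makes the medium more alkaline. A start well above the growth optimum is worth testing when cultures acidify their broth before a fixed harvest, as Haemophilus influenzae does in brain-heart infusion. Here there is no overnight acid buildup for extra base to offset.

Keep the starting pH at 7.0, maintain good shaking, and harvest at 18 hours. Confirm live numbers by routine dilution plating, and revisit the question if glucose is ever added.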